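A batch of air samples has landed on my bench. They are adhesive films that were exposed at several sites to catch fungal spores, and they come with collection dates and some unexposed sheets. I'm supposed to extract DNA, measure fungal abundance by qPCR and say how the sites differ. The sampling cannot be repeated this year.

A rushed result could report no fungi at sites where the films were loaded with spores. All it would take is soaking them in acetone or ethanol, throwing the film away and extracting what remains after evaporation. That route can wipe out the sample signal while the qPCR standards still look fine.

I'll keep the film in for lysis instead. A 3 × 1 cm strip, folded so that only its margins stick, goes into a PowerSoil Pro bead tube containing 800 µL of lysis buffer. It gets three 45-second beatings at 4.5 m/s, 15 seconds apart, followed by ice. After a second identical round and more ice, I'll carry on with the kit and collect about 36 µL.

I expect roughly the yield of spores added by pipette, but only if the adhesive stays in one piece. That expectation rests on little data, so the spare sheets come first. I'll dry known spore loads onto them, extract them beside equal loads without film and blanks, and look for shed glue. Intact adhesive and a copy ratio near one will let me start on the real samples.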